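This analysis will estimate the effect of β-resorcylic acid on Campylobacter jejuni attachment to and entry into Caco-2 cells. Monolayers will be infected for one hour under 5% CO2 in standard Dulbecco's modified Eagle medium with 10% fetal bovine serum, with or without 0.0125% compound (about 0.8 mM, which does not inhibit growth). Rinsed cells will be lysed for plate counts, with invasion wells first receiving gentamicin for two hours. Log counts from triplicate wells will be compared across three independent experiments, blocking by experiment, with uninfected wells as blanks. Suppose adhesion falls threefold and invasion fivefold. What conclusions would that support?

If consistent across experiments, this result will support the conclusion that β-resorcylic acid reduces C. jejuni attachment to and entry into Caco-2 cells at a concentration that does not inhibit growth. Acidification is not a credible explanation, because 0.8 mM acid against about 44 mM bicarbonate under 5% CO2 shifts pH by only hundredths of a unit. The reductions, about 0.5 and 0.7 log, will be reported with confidence intervals based on the three experiments. Since attachment precedes entry, reduced adhesion could explain much of the fall in invasion. A separate effect on entry will be claimed only if invasion per adherent bacterium also falls reliably.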